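Endosomes carrying the enzyme IRAP can almost vanish when dendritic cells are depleted of Sec22b, possibly through misrouting. The depletion is meant to block a different delivery pathway. Since IRAP itself supports antigen presentation, that pathway may be held responsible for too much.

In yeast, GFP is made lysine-free so that it survives stalling on ribosomes and can aggregate. It also becomes scarce, perhaps from misfolding, and aggregation is under-reported. Each tool changes something that the experimenter assumed would stay put.

**Exercise**

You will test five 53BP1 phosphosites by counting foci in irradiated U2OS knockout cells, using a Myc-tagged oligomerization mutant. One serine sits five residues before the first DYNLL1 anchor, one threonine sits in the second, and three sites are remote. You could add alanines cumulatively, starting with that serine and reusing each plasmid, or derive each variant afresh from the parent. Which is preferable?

**Solution**

A cumulative series passes every earlier alteration onward, including its side effects, which are then charged to whatever was changed last. DYNLL1 binding is the overlooked variable here, as endosomes and GFP abundance were above. The error runs as with Sec22b, towards overstatement: foci would collapse once the threonine joined the serine, suggesting a crucial phosphate and obscuring any later additions.

Start afresh. The serine is outside the anchor, yet its replacement already weakens binding, probably because DYNLL1 contacts about eight residues. Adding the threonine mutation weakens it further.

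Define each footprint as the anchor plus at least five residues before it and a few after. Combine only the three remote substitutions in your main variant. Then make the serine and threonine mutants individually, and a deliberate double. Score binding and foci for all of them against the parent and an anchor-disabled version, taking even partial binding losses seriously.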